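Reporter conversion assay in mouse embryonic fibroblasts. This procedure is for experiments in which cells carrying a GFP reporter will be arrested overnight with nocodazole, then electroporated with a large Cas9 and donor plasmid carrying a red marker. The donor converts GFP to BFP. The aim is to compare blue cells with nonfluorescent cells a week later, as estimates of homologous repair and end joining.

1. Treat with 700 ng/ml nocodazole for 15 hours. In the fibroblast line behind this recipe, 18 hours reduces viability, and either 12 or 18 hours worsens survival after selection.
2. Harvest the medium as well as the monolayer, since arrested cells often float.
3. Suspend each sample in 250 µl of Opti-MEM with GlutaMAX. Add 20 µg of ethanol-washed plasmid from a 2 µg/µl stock, which keeps the added volume small.
4. Set 250 V, and deliver two 10 ms square pulses, 10 seconds apart, in a 4 mm cuvette. Voltage matters most. The familiar 300 V kills most pretreated cells of that line, while 250 V preserves over four in five and transfects efficiently.
5. On your first run, include a 300 V sample and an unpulsed sample, because other labs' results are mixed. Match live-cell numbers and use one culture and one DNA preparation so that only the pulse differs.
6. After one day, express survival relative to the unpulsed sample and count live red cells, as these supply the repair measurement.
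7. Record 250 V as the assay setting if it gives more live red cells. Otherwise, record 300 V.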